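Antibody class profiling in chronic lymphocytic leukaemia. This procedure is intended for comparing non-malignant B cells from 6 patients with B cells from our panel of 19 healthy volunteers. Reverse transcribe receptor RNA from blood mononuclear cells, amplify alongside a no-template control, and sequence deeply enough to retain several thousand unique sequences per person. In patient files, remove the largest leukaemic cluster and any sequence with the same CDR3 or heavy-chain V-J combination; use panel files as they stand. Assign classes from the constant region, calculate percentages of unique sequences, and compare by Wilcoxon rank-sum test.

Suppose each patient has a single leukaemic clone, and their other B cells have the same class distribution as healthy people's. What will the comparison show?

The first quantity to consider is how much normal repertoire the patient-only filter removes. Roughly 50 V genes and six J genes give about 300 combinations, so one combination averages 0.3% of sequences, and a common one reaches a few percent. V-J usage does differ somewhat between classes, so the deletion could shift their proportions. However, removing a generous 3% of sequences that are 80% IgM from a repertoire that is 60% IgM leaves 59.4% IgM. That shift of 0.6 percentage points compares with differences between people of roughly ten points or more. It would need to be about ten times larger to register with 6 patients and 19 volunteers.

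The second concern is that the leukaemic clone consumes most of the sequencing capacity. If it supplies 95 to 99% of a million reads, only 10,000 to 50,000 remain for normal cells. The procedure nevertheless specifies retaining several thousand unique sequences. At 3,000, sampling error on a class percentage is roughly one point, again well below the variation between people.

The third is that amplification and sequencing errors turn the clone into many apparently unique sequences, usually IgM or IgD. These could outnumber the normal sequences and would inflate the unswitched fraction if retained. However, variants with CDR3 errors keep their V-J assignment, while those with a miscalled or swapped V gene generally keep their CDR3. Escape requires evading both filters and the cluster removal, so survivors should be few compared with the several hundred needed to matter.

The comparison should therefore show overlapping class percentages and no significant systematic difference between patients and volunteers, apart from an occasional chance result across the classes tested. Filtering only the patient files is too small an asymmetry to change that, although six patients cannot establish close equivalence.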